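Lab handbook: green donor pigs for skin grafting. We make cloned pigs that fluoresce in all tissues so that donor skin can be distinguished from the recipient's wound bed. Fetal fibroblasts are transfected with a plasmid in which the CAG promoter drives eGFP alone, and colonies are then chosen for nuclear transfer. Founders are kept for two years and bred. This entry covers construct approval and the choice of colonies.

1. Confirm what the plasmid encodes. CAG-driven histone H2B-eGFP can be followed by severe neurodegeneration in pigs at three to five months, probably from excess histone fusion. Ours encodes free eGFP, which pigs tolerate, so keep the CAG design.
2. Pick healthy colonies with clear, even fluorescence, because patchy expression makes graft borders hard to read.
3. Verify the insert and karyotype, because each clone inherits its donor cell's defects.
4. Proceed with nuclear transfer, routine veterinary care and normal breeding, since this reporter calls for no extra waiting period.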